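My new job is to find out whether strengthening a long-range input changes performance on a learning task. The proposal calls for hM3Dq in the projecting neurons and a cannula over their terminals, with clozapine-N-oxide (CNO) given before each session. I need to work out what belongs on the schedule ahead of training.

A receptor that excites cell bodies can weaken transmission at terminals. With hM3Dq, CNO can take roughly a third off evoked currents at rat ventromedial prefrontal synapses in basolateral amygdala slices. Findings vary from lab to lab, so I need the direction for my own pathway.

I'll compare evoked currents at baseline and in CNO, alternating receptor-expressing and receptor-free slices with matched timing. Only an increase restricted to the expressing slices will justify using this approach for activation. I'm booking the recording rig before scheduling any training.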